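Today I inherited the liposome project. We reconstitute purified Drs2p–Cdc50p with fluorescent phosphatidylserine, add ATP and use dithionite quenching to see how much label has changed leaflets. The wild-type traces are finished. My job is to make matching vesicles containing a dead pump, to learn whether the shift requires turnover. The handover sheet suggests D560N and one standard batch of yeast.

Matching vesicles need matching amounts of complex, so I have to think about supply first. D560N expresses poorly and brings Cdc50p down with it. A standard batch could leave me comparing loaded vesicles with nearly empty ones. I will build E342Q instead, since it stalls at dephosphorylation yet yields as much intact complex as wild type. I have no reliable figure for the D560N loss, and I should verify my replacement too. Before reconstituting, I will purify small, equal culture volumes and compare both subunits against a wild-type dilution series.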